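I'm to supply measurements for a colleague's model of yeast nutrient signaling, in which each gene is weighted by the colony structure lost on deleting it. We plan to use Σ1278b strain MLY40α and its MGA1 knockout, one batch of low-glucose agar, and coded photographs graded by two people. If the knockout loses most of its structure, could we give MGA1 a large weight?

The usual objection is that graders see what they expect, but the coded photographs take care of that.

I'm less comfortable with having one inherited stock represent the normal network. Whatever it has picked up over the years goes into the comparison, and comes out labelled as the gene's effect. In fly ageing work, a control stock with an unnoticed infection, probably Nora virus, can die early enough to make an unremarkable mutant seem long-lived.

My stock's burden is genetic, and the knockout shares it. That sounds as though it should cancel, but it won't if the two defects interact. I'd be measuring the loss of MGA1 from an already damaged network, and the model would weight it too heavily.

That is the case in MLY40α, where a stop at codon 406 removes Rim15's kinase domain. Colonies barely change until MGA1 or TPK2 is deleted, and then lose much of their structure. With RIM15 intact, either deletion does little.

I'll therefore sequence RIM15 in the intact partner, MLY41a, make the knockout there, and take the weight from that pair, grown together on 0.5% glucose and scored on day six. Any MLY40α knockout goes into the model as a double mutant, with a separate term for the smaller loss of complexity that comes with being MATα.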